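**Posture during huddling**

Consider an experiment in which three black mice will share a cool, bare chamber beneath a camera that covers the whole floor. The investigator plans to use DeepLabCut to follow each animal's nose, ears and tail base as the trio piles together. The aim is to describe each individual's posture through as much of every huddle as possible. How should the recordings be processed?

Multi-animal DeepLabCut drops keypoints in huddles, so treat its output as a first pass. Correct its identity swaps and draw two tracked points per mouse onto the video in individual colors. On this marked footage, train a single-animal EfficientNet_b0 project with separate body parts for each individual, such as `red_nose` and `blue_nose`. This recovers more correct keypoints, although misplacements sometimes rise.

Compare both trackers on hand-labeled huddles excluded from training. Divide correct points by all true points, because dividing by predictions conceals omissions. Switch if the marked project scores higher and its misplacements are acceptable.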